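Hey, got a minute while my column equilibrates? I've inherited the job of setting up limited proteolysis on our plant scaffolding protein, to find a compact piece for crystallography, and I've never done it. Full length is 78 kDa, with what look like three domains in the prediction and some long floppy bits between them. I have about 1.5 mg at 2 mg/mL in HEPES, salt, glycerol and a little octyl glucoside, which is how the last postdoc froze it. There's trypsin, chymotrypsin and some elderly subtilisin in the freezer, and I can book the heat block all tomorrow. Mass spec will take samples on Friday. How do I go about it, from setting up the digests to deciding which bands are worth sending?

1. Tomorrow, dilute 300 µg to 1 mg/mL in its current buffer.
2. Set up 10 µL digests with each protease at 1:100, 1:1,000 and 1:10,000 by weight, plus undigested controls. Give the elderly subtilisin a 1:10 too.
3. After 30 minutes at 25 °C, add PMSF to 2 mM, then hot sample buffer, and boil immediately. Run a Coomassie gel.
4. Repeat the best conditions in 80 µL, sampling at 5, 15, 30, 60 and 120 minutes.
5. Send strong bands above about 15 kDa that persist, especially those shared between proteases, cutting them with clean blades.

If nothing persists, retry on ice. Mild detergents can loosen some proteins' folds, though this varies, so also compare digests with and without the octyl glucoside.

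Also send digest stopped with 1% formic acid for intact mass, which defines boundaries better than gel slices. Mention the octyl glucoside and which protease you used.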